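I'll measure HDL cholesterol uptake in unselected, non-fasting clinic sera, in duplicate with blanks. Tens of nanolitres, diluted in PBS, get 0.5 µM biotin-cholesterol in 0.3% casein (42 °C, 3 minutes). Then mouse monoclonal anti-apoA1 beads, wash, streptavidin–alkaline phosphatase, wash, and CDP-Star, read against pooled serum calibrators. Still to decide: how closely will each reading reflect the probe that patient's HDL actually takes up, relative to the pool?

With unselected, non-fasting sera, I would first consider icterus, haemolysis and lipaemia. Tens of nanolitres in a reaction of roughly 100 µL means a dilution of a thousandfold or more, and two washes precede the light reading. Far too little pigment or turbidity should remain to absorb appreciable light. Chylomicrons could bind probe before washing, but would have to remove a sizeable fraction of the available supply. Even 10 g/L triglyceride becomes roughly 10 mg/L or less, against 3,000 mg/L of casein acting as a probe carrier, so ordinary postprandial lipaemia should matter little.

Rheumatoid factor or anti-mouse antibodies could bind the capture antibody. However, they are equally diluted and would need to block a substantial share of the beads. There is also no labelled second antibody for them to bridge to, so the usual sandwich assay false positive has no route here.

I would expect each reading to track that patient's HDL-bound probe relative to the pool closely, to about the assay's ordinary precision within its calibrated range. You should not need fasting samples or routine exclusions for these interferents. A grossly milky serum with a surprising value can be checked at a second dilution.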